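How can three assays all miss the same thing? A yeast growing beside a killer strain may show no cleared zone, no death stain and no drop in colony count, yet respond by growing elongated cells. Each assay asks only about growth or survival. Checks built on a single premise stand or fall with it, which brings me to your plan.

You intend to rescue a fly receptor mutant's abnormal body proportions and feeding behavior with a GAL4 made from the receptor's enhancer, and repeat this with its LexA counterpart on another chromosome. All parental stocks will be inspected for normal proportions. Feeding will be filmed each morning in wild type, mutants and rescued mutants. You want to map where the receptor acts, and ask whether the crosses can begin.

Your safeguards overlap more than they seem to, and one fault could slip past them all. As the yeast assays all assume that a response means harm, both your rescues assume that the enhancer does nothing but direct expression. Inspecting the stocks tests that only for shape. If the fragment depresses feeding, you will see two failed rescues and assign feeding to other cells.

The yeast problem calls for another kind of observation, but yours calls for different flies as well. An enhancer fragment from the gene itself can disrupt one behavior in otherwise normal animals, masking its rescue while shape is fully restored. We don't know why, or how commonly.

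Before starting, add each driver alone to the feeding assay, with normal receptor function and the same copy number as in your rescues. Include background-matched flies without drivers, and judge rescue against both. Then add a rescue that omits the fragment altogether, using a driver from an unrelated gene that you have shown to cover your neurons and to spare feeding.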